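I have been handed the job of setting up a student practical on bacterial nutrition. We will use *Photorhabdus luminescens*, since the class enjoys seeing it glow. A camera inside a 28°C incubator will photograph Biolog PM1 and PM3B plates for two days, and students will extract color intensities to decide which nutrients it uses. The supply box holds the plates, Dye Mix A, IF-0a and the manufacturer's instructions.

Before I worry about lighting, I need to swap out the IF-0a. It is said to inhibit growth and respiration in *Photorhabdus*, and a camera depends on dye reduction just as an OmniLog does. Adding nutrients would leave any inhibition in place.

I will make sterile M9 with no ammonium, using 12.5 mM Na₂HPO₄, 22 mM KH₂PO₄, 8.5 mM NaCl, 2 mM MgSO₄ and 0.1 mM CaCl₂ at pH 6.8, and add dye to 1×. The PM1 bottle gets 0.05% w/v Casamino Acids, since the strains that have been checked cannot use inorganic nitrogen. Much more could color the blank. The PM3B bottle gets just 20 mM D-mannose, and my handout must not call ammonium a positive control.

Students will adjust cells to 85% transmittance, dilute 1:100, pipette 100 µL per well and compare triplicates with the negative wells.

Little has been published on this, so I will rehearse with both fluids, each containing both supplements and equal cells and dye. Fainter IF-0a wells would confirm the concern for our strain.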